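Glance at the L95D mutant of Rev, an equine virus's RNA exporter, and you'd decide that every transcript needs Rev molecules to stick together. You'd be overreaching. Besides spoiling self-association, the mutation upsets nuclear localization, so even undemanding RNAs are stranded.

Now take the complex that recognizes replication origins in yeast. A mutation chosen to stop it splitting ATP also weakens its hold on DNA in stringent assays, making ATP splitting look too important. Both tools break something besides their advertised target.

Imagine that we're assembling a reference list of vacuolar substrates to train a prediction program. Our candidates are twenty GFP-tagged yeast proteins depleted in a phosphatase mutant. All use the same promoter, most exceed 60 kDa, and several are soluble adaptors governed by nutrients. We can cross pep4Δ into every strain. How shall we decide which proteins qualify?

Once again, a single mutation would be our judge, and anything else it disturbs would be scored as its intended effect. For self-association or ATP splitting, read vacuolar proteolysis. For the hidden casualty, read nutrient signaling, though that link remains untested. Our errors would be false entries, and the program would learn them.

So don't admit a protein on rescue alone. Deleting PEP4 can bring one almost back to normal with no trace of it in the vacuole. For each rescued candidate, demand accumulation inside CMAC-stained vacuoles. With Pep4 present, demand luminal fluorescence and free GFP near 27 kDa. Check mobility, with and without phosphatase, for changed modification. List any cytoplasmic rescue separately, as Pep4-dependent with its site unknown.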